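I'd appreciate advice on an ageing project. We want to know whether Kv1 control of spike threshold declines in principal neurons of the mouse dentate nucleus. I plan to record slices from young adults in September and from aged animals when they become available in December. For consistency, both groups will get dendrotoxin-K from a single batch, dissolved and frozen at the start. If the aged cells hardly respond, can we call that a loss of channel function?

You could end up attributing to old mice what belongs to old toxin. Frozen dendrotoxin appears to weaken over weeks in mouse cerebellar slice experiments, even with recommended preparation. The usual shift in putative principal neurons averages only about 4 mV, so partial block could resemble lost function, and more animals would not fix it.

Buy several vials from one lot and dissolve one for each cohort. Use each within about four weeks, treating that as a scheduling guide rather than a known lifetime, and record its age with every cell.

Give 100 nM for about ten minutes with fast synaptic transmission blocked. Compare averages of 50 or more spikes before and during toxin, holding interspike voltage at its original level with steady current.

Should any December cells receive September stock, test it against newly dissolved toxin on young principal neurons. Use several cells each, alternate slices, and keep concentration, exposure and perfusion the same. If the September stock consistently does less, try the aged recordings again with new toxin. Claim a decline only when it shows up with toxin that gives young cells their full response.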